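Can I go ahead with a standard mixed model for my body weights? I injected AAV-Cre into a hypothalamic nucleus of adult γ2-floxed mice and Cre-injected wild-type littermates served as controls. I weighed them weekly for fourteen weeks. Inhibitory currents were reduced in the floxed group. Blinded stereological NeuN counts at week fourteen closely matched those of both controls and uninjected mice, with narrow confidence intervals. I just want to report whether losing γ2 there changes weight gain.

Yes, go ahead. Late results from this sort of deletion become hard to interpret when sustained disinhibition kills the neurons. That can happen in the paraventricular hypothalamus around weeks eight to twelve, even after reassuring early recordings. Your week-fourteen counts answer that concern: they cover the endpoint, do not depend on a viral reporter, and show that the population is still present. There is no lesion to explain your weights.

Fit weight against genotype, time and their interaction, adding sex if you used both. Give each mouse a random intercept and, if the data support it, a random slope. Treat time as categorical if growth is clearly curved, and inspect the residuals. Exclude missed injections using criteria applied blind to weight. Then report the group difference in gain from baseline to week fourteen with its confidence interval, alongside your recordings and counts.

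You can interpret a difference as an effect of γ2 loss in living neurons. A constitutive replacement line would address the importance of daily γ2 cycling, which your question does not require.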